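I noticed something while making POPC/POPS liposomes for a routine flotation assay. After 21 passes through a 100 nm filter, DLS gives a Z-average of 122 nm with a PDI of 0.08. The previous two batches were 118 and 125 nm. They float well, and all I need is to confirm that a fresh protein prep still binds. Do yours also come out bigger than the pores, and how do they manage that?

Yes, coming out somewhat bigger than the pores is normal. Around 110 to 140 nm is typical for POPC/POPS through a 100 nm filter, and three batches between 118 and 125 nm, with a PDI of 0.08 on this one, mean your extrusion is working well.

Two things account for most of the difference:

1. Liposomes deform. A fluid bilayer bends easily, so a vesicle can pass through a pore as an elongated sausage and then round up to a diameter greater than the pore's. The filter sets the approximate size at which vesicles break up, rather than acting as a rigid cutoff.
2. DLS favors the larger vesicles. The Z-average is weighted by scattered intensity, which rises steeply with size, so the upper end of even a narrow distribution pulls it up. The number-weighted diameter of the same sample will be smaller, often near or below 100 nm.

There's nothing to fix, and more passes would make little difference. Size would only deserve attention if you were studying curvature sensing, in which case you'd compare filters and measure each batch, since the overshoot is proportionally greater with 50 and 30 nm pores.

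Use this batch at your usual protein and lipid concentrations. Include a protein-only tube to show that the new prep doesn't reach the top fraction by itself, and, if you have any left, run an aliquot of the old prep alongside for a direct comparison. A quick hard spin of the protein beforehand removes aggregates that could make the bound fraction look low. Keep the liposomes at 4°C, without freezing them, and use them within about a week.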